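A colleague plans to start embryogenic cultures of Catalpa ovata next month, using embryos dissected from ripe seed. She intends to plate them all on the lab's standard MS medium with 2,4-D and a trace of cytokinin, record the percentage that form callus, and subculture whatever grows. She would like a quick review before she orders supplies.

Add a second medium before committing the seed. In one seed family of the related C. bungei, mature embryos on your kind of recipe give only brown callus that eventually dies, whereas benzyladenine (BA) with a little naphthaleneacetic acid (NAA) gives green callus from just over half. There, passing green callus through DKW medium and back to MS yields embryogenic callus. Check your species on MS with 0.2 mg/L NAA and 1.0, 1.5 or 2.0 mg/L BA, preferably lit. Count each color separately, favor green callus with little browning, and adopt a medium once embryos follow.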